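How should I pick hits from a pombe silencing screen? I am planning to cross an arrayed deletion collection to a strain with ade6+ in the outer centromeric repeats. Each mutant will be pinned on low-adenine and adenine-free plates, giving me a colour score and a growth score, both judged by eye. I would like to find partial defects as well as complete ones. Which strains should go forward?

Build your shortlist from growth without adenine, and keep colour as supporting information. Both find strong defects about equally well, but intermediate growth is richer in known silencing genes than intermediate colour. Chasing pink colonies gives you nearly twice as many strains with no gain in known genes. Nobody knows why, and some colour-only strains could be real, weak mutants.

Score both plates from 1 (strong derepression) to 4 (wild type), checking that a mild control such as sir2Δ separates from wild type. Growth classes 1 and 2 make a workable cut-off. To check it, divide known silencing genes by total strains for each class of each readout. Extend the list until known genes stop appearing, and make sure it includes mild mutants.

Then measure native centromeric transcripts by RT-qPCR, expecting only about half of the unannotated hits to confirm. Verify deletions by PCR, and remember that growth misses some real factors. Unless your known genes show colour doing better, let growth choose the strains.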